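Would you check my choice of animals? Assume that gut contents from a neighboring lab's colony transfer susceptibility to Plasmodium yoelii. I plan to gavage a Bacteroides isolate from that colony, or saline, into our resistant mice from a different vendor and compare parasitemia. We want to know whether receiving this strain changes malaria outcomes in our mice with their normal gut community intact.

Your untreated mice are the right recipients. They can mislead when the aim is to find every isolate capable of contributing, since a strain can fail in them yet restore susceptibility in vancomycin-treated mice from the affected colony. Your question concerns your own intact community, however, and antibiotics would alter the very thing you want to study.

Randomize cages to isolate or saline, dose on the same schedule, and challenge them together. If the curves match, report no detectable effect in that community under that regimen. Go ahead as planned.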